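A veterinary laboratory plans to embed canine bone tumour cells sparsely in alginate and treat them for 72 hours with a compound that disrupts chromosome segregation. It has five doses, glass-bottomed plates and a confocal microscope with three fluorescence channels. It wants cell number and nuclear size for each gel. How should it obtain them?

Something must tell the software what counts as a cell, and the customary choice, the nucleus, is under attack. Selecting on a feature that damage can erase tends to exclude the most damaged. Brain immune cells that develop without the actin regulator Arp2/3 illustrate this: some lose much of their usual sorting marker, for unproven reasons, and risk being discarded.

A DNA stain could become that marker here, exaggerating cell loss and leaving only healthier nuclei to measure. This is a suspicion for canine cells, but in renal carcinoma cells, high-dose FDI-6 can leave about half without a Hoechst-visible nucleus, and dead-cell staining may miss them.

Define objects from whole cells. Stain for 30 minutes with 2 µM calcein-AM and 4 µM ethidium homodimer-1, adding 5 µg/mL Hoechst for the final eight minutes. Outline live and dead bodies first, then assign DNA to them. Bodies without nuclei appearing only after treatment would confirm the suspicion. Report the absent and fragmented fractions beside every count and nuclear size.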